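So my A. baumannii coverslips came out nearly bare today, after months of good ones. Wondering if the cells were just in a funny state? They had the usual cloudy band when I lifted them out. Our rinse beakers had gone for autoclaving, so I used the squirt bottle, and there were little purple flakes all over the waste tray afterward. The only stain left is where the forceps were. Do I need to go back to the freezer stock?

No, leave the freezer stock where it is. The squirt bottle almost certainly blasted the biofilm off. The cloudy band shows that it grew, the purple flakes were that biofilm landing in the tray, and the patch under the forceps survived because it was shielded from the jet.

For the next run, keep your cultures as they are and go back to dipping:

1. Fill three clean containers with your usual rinse liquid. They needn't be sterile for an endpoint crystal violet stain, so 50 mL tubes, specimen cups or a six-well plate will do.
2. Hold each coverslip by a corner away from the band, lower it in edge first, and lift it out slowly. Use the same number of dips for every sample.
3. Drain it by touching the bottom edge to a tissue, then stain as usual.
4. Dip just as gently after staining, changing the water as it turns purple. If you use the bottle to fill containers, do so before the coverslips go in.

If you want proof, grow a few extra coverslips from the same culture, then dip half and squirt the rest. The dipped ones should have their usual purple band.

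If the film still flakes with gentle dipping, fix it after the first rinse, either with methanol for 15 minutes followed by air drying, or at 60 °C for about an hour. Fixing can shift the readings, so do it for every sample in a comparison. I would only restreak from the freezer if the cloudy band itself became weak or stopped appearing.

Today's coverslips can't be quantified, including any that kept a little more stain, because they mostly reflect how hard the jet hit them. Record the run as a rinse failure and repeat it. Treat the tray contents as culture waste, and put a few spare tubes by the staining area for the next time the beakers disappear.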